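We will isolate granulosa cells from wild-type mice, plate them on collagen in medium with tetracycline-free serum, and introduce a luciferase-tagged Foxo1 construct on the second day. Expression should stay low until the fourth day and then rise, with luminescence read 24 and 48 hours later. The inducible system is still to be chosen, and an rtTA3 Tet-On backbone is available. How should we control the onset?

The draft relies on a host being silent until prompted, and hosts sometimes supply the activity themselves. Proteins made in E. coli, for example, can carry phosphate before any test kinase is added, probably thanks to bacterial enzymes. Among granulosa cells, the HGrC1 line runs Tet promoters without doxycycline because its immortalization left it with the activator tTA.

However, tTA is an artificial protein that someone must introduce. Fresh cells from wild-type mice have none, so ordinary Tet-On control is suitable.

1. Clone the construct into the rtTA3 backbone and deliver it on day two.
2. Add doxycycline to half the wells on day four.
3. Read luminescence as planned, expecting a low baseline and roughly 10- to 100-fold induction.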